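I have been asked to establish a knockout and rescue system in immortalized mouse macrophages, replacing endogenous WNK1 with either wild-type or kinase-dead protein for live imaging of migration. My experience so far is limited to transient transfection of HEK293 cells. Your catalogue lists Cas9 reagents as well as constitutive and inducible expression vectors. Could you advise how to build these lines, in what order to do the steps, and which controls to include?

Start with macrophages lacking ASC, NLRP3 or caspase-1. WNK1 restrains the NLRP3 inflammasome, so null and kinase-dead cells may otherwise be lost, probably through pyroptosis. If you need the inflammasome, use floxed Wnk1 CreERT2 cells, deleting just before imaging instead of step 5. Either way, install inducible rescue first.

1. Build guide-resistant, fluorescently tagged wild-type and kinase-dead (D368A) WNK1 in doxycycline-inducible piggyBac vectors, since the roughly 7 kb cDNA packages poorly in lentivirus.
2. Check expression in HEK293 cells.
3. Electroporate macrophages with endotoxin-free vector and transposase, then select. Optimize with GFP first, as plasmid DNA kills many macrophages.
4. Titrate doxycycline (10 to 1,000 ng/mL) to endogenous WNK1 levels.
5. Electroporate Cas9 ribonucleoprotein, clone on doxycycline, and confirm knockout by sequencing. Kinase-dead cells may not expand, so use freshly edited pools if necessary.
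6. Image three clones or independent pools per construct.

Include parental, nontargeting, empty-vector and doxycycline-withdrawn controls, plus doxycycline-treated parental cells, all in the same background. Check that the parent migrates normally. Blot for WNK1 and phospho-SPAK/OSR1, which only wild-type should restore.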